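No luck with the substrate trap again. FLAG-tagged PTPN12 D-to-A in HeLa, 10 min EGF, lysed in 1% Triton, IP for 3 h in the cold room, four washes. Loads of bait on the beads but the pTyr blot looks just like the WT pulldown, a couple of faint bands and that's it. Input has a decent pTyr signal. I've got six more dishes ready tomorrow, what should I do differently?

My best bet is that too little phosphorylated substrate reaches the trap. You don't mention inhibitors, and endogenous PTPs can strip a lysate during a three-hour IP even when the starting input looks good. If you did include vanadate, suspect that first, because it blocks the trap's active site.

Tomorrow I'd run WT and D-to-A under three conditions: EGF for 2 minutes, EGF for 10 minutes, and pervanadate.

1. Treat the pervanadate pair with 100 µM, freshly made, for 20 to 30 minutes, then rinse well. This maximises substrate phosphorylation.
2. Lyse everything cold in 50 mM HEPES pH 7.5, 150 mM NaCl, 1% Triton, 1 mM EDTA and protease inhibitors, without vanadate.
3. For the EGF dishes, shorten the IP to an hour and do three quick washes. This favours complexes already formed in the cells.
4. For the pervanadate pair, include 5 mM iodoacetic acid at lysis to kill endogenous PTPs, leave 30 minutes on ice, then quench with 10 mM DTT. These treatments also inactivate the expressed trap, so pool the lysates and split them over fresh WT and D-to-A bait for one to two hours. Untransfected cells are best for this lysate. If you have no spare bait, use the 10-minute pair, unstimulated, to prepare it on FLAG beads with 1 mM DTT.
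5. Save lysate before and after each IP, and blot both for pTyr alongside the beads. Probe for p130Cas too, since it is a well-established PTPN12 substrate. It runs near your bait, so don't rely on pTyr alone.

If pTyr disappears during the IP without appearing on the beads, dephosphorylation is the problem. If only pervanadate lysate works, the trap is fine and EGF supplies too little substrate, so try replating on fibronectin to phosphorylate Cas.

If even that lysate gives nothing, sequence the construct and try C231S or a double mutant combining D-to-A with Q-loop glutamine-to-alanine, which traps better in some PTPs.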